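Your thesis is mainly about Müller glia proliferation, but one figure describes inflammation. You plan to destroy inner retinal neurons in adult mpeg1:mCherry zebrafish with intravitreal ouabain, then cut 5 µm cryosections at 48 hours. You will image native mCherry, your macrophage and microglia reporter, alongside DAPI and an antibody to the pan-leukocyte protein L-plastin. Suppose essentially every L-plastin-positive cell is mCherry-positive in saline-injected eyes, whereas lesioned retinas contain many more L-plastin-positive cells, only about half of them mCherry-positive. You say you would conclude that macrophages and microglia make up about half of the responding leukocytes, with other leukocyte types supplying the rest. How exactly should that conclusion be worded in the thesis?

My conclusion treats a cell without visible mCherry as a cell that is not a macrophage, so I need to check what supports that step. The saline eyes show that the reporter survives fixation and sectioning well enough to reveal resident microglia. They also argue against widespread transgene silencing. But those are long-established cells that have had plenty of time to accumulate fluorescent protein.

The lesioned retina at 48 hours holds a different population. Newly recruited monocytes may have only recently increased mpeg1 expression, and mCherry needs time to build up and mature. Dividing cells dilute it, and activation may turn the promoter down. In a 5 µm section, a dim cell could easily fall below my threshold while its antibody-amplified L-plastin signal stays bright. The saline control cannot test this, because it largely lacks the cells in question. Neutrophils or lymphocytes could certainly contribute, but I have no marker that identifies them.

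Could ouabain be misleading me in other ways? Dying neurons produce autofluorescent debris, and phagocytes engulf it, but this would tend to add apparent red cells rather than explain the negative half. Counting L-plastin-positive profiles around DAPI-stained nuclei deals with most fragments. Thin sections cut through cells, though both cytoplasmic labels would be cut together. Some adult B cells also express mpeg1, which is probably a small contribution here, but is another reason to name the marker I counted.

For one descriptive figure in a thesis about Müller glia, I do not need a new experiment. The increase in leukocytes stands, whereas the division into lineages goes beyond my evidence.

I will write: "At 48 hours after ouabain, L-plastin-positive leukocytes were markedly increased, and about half showed detectable mpeg1:mCherry fluorescence, compared with essentially all in saline controls. The mCherry-negative cells were not identified and may include macrophages or microglia with little reporter expression, as well as other leukocytes." I am confident of that description, but cannot say that macrophages and microglia make up only half.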